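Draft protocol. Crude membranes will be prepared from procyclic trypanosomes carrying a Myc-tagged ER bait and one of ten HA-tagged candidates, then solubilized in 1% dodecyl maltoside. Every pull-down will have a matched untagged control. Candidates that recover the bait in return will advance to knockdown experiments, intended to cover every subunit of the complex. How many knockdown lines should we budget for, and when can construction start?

Comments. Sticky beads are the familiar worry, but your matched controls cover that.

The budget rests on a single elimination round, whose losers are never examined again. Such a round favours whatever resembles the ideal positive. In bacterial surveys, a cutoff tuned on a control containing only abundant species can likewise remove the rare residents of natural samples.

Your vulnerable class is subunits that come down with the bait but cannot retrieve it, perhaps because capture disrupts the complex. You could build too few lines and believe the set complete. Findings are mixed across labs, so establish whether this happens here. Budget for up to ten, and start construction after these steps.

1. Run candidates beside the bait on native gels, choosing conditions that give a sharp bait band. Include untagged cells here too, because anti-HA can mark a band near 720 kDa.
2. Precipitate in both directions. Load about 1% of the input, 3–10% of the eluate for the captured protein, and the rest for its partner.
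3. Advance candidates that reproducibly co-migrate and specifically co-precipitate either way, even if the reverse fails.
4. Where a native band is missing, suspect stripping and titrate the detergent down before retagging, excluding the protein or calling it merely associated.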